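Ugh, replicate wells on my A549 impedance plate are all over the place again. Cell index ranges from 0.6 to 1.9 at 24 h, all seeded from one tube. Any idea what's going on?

Most likely the wells got different cell numbers, because A549s clump and settle quickly. Look under the microscope and map the values across the plate:

- A trend with seeding order suggests settling. Make a single-cell suspension and remix before every column.
- Cells piled to one side suggest convection. Leave the seeded plate level at room temperature for 30 minutes before incubating.
- Odd outer wells suggest evaporation. Fill the surrounding spaces or perimeter wells with PBS.
- Similar coverage with different readings suggests bubbles, poor contacts or a bad blank. Reseat the plate, and next time blank with equilibrated medium.

Scatter within the first two hours points to seeding or blanking, while later divergence suggests evaporation. Normalising just before treatment helps with modest differences, but with a threefold spread I'd reseed.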